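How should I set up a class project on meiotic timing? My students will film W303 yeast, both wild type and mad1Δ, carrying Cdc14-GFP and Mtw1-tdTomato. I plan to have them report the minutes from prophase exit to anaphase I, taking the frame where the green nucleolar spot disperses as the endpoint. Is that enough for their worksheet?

Have them log kinetochore splitting too, and subtract its time from each cell's Cdc14 release time. Negative answers mean that release cannot stand for anaphase I. In SK1 meiosis I, mad1Δ and mad2Δ often give that reversed order, unlike wild type and mad3Δ, and their shorter totals conceal a slow stretch from kinetochore reclustering to splitting. This is unproven in W303, so start by timing that stretch separately. For the endpoint, use bulk Rec8-GFP loss, which works in SK1 mad2Δ, after confirming in your own strains that it follows splitting and accompanies poleward movement.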